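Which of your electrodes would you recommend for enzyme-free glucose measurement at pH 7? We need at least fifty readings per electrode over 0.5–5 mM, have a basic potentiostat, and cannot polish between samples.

I don't have a product range of my own, but I would choose nanoporous platinum or platinum black. Both oxidise glucose at pH 7 and resist fouling better than smooth platinum. Nickel and copper need alkali.

Start in 0.1 M phosphate at +0.4 V versus Ag/AgCl, reading at a fixed time. In place of polishing, apply about +1.0 V and then −0.4 V for a few seconds each before every reading, or cycle over that range in clean buffer.

Chloride suppresses the response, so match your standards to the samples. Use five calibration levels, recheck one every ten readings, and trial fifty readings before ordering in quantity.

If your samples are salty or rich in protein and can be diluted, nickel in 0.1 M NaOH at +0.55 V is more dependable.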